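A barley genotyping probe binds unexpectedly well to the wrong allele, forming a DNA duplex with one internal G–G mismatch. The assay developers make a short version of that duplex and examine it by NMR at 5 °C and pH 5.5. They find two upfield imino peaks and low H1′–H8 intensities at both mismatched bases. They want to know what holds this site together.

A syn guanine can give a weak H1′–H8 peak when it exchanges with the anti state on a slow to intermediate timescale. Broadening conceals the roughly tenfold intensity advantage that its short proton separation would otherwise provide.

**1. What pairing could therefore explain the barley duplex?**

The best starting hypothesis is a Hoogsteen pair alternating between syn–anti and anti–syn. Whichever guanine is anti binds its partner's O6 through its imino and N7 through its amino group. The partner's imino points into water but can survive in a cold, acidic spectrum. Both exposed and carbonyl-bonded iminos appear upfield, so the two peaks establish neither an open site nor two imino bonds.

**2. What should the developers measure next?**

They should first search their spectra for broad aromatic lines, smeared NOESY peaks and additional iminos from adjacent pairs. If the flanks are symmetric, each mismatch imino peak reports one state shared by both residues. Otherwise, one orientation may dominate.

The key step is to remake one strand with the deoxy form of N1-methylguanosine at the mismatch. Blocking imino donation confines that base to the syn role in the pair. An aromatic carbon–proton HSQC should place its C8 approximately 4 ppm downfield of anti guanines in the helix, and NOESY should show an H1′–H8 peak rivaling cytosine H5–H6. An 8-bromo analogue also favors syn, although it has no H8 to observe.

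**3. When can they apply the answer to the unmodified probe?**

They must overlay the imino spectra. Loss of the syn signal with the others nearly stationary supports capture of an existing state, whereas changes throughout the helix suggest an artifact. They can then calculate the two orientations individually, without distances from broadened peaks or the narrowed C1′–C1′ spacing of purine–pyrimidine Hoogsteen pairs. RNA backbone preferences should not be copied into DNA. Since trapping rests on a handful of short duplexes near pH 5.4, they should also record spectra nearer their assay conditions.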